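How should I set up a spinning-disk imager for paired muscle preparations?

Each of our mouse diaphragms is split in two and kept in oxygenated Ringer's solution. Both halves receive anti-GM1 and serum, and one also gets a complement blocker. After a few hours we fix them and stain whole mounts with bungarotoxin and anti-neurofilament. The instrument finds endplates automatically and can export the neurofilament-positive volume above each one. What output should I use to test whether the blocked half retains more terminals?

Export the stacks themselves and grade branch continuity. Within hours of this injury, neurofilament may disintegrate locally without disappearing. Adding up positive voxels gives much the same answer for an arbor and for its scattered remains, so a working blocker could look useless.

Support for this comes from limited work on sections, so first compare exposed and unexposed whole mounts. If injured terminals go blank, volume is fine. If they break up, fix reference images and proceed.

Let the instrument select at least 100 endplates per half from bungarotoxin alone. With filenames masked, label each terminal normal if its branches are continuous and distinct, fragmented if it consists of disconnected pieces of any brightness, or absent if only background remains. Check gaps plane by plane.

For each half, calculate 100 × normal / all scored terminals, so that fragmentation counts as injury. Compare halves in a paired analysis with the mouse as the replicate, and show all three classes. Verify that unexposed tissue is overwhelmingly normal, a second masked reader agrees, antibody binding matches between halves, and damage tracks complement deposition.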